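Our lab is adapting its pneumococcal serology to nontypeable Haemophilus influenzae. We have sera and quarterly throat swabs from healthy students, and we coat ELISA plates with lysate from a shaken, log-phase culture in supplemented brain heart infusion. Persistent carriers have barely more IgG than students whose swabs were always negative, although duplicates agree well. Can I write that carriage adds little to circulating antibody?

That conclusion needs a second coating. With pneumococci, carriage antibodies react more strongly with biofilm lysate, and log-phase lysate can flatten differences between groups. Haemophilus also forms biofilms, so your shaken cells may lack antigens the students encountered. This is an extrapolation from limited pneumococcal evidence, which you can test as follows.

1. Screen your carriage isolates with 0.1% crystal violet and choose a strong biofilm former. A weak one could give you another uninformative negative.
2. Grow that isolate in your usual medium, both to log phase and undisturbed in polystyrene dishes, starting with 24 hours. Wash the dishes twice and keep the attached cells.
3. Use one lysis procedure for both, equalize protein by BCA, and coat overnight at 2 µg/mL and 4°C.
4. Titrate every serum on both preparations, including a low-reactivity control. Swab-negative students may have carried before.
5. Compare the groups on each coating after subtracting background.

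If carriers separate only on biofilm lysate, the original assay understated their response. If they separate on neither, your null result is better supported. Publish both readouts.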